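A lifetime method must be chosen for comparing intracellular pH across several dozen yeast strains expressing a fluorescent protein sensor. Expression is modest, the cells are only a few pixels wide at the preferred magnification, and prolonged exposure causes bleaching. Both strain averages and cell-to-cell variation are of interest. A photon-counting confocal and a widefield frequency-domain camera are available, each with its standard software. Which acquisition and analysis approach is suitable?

Use the photon-counting confocal and pool each cell's photons into one decay. It handles dim signals well and limits light from neighbouring cells.

Immobilise cells on concanavalin A, open the pinhole to about two Airy units, and accumulate fast, low-power scans to 3,000 to 5,000 photons per cell. Segment on intensity and convert each cell's phasor or mean lifetime to pH using permeabilised cells in known buffers. Pool calibration cells identically, since pooling can lengthen fitted lifetimes. I'd favour phasors, which can repeat better than per-cell fits. Neither effect is universal, so check both in a pilot.

Measure about 100 cells from each of three cultures per strain, with a reference strain daily and an untagged autofluorescence control. Comparing odd and even frames estimates the measurement noise to subtract from cell-to-cell variance.

The camera is better if speed and strain averages become the priority, provided a pilot shows tolerable bleaching.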